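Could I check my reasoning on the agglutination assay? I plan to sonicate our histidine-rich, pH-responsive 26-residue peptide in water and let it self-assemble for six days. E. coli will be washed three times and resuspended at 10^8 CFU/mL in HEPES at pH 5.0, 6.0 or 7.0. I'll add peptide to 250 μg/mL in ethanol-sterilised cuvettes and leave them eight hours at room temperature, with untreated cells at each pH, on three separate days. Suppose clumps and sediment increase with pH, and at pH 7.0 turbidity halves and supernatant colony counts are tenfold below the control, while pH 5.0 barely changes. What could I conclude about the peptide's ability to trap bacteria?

Your three readouts tell you somewhat different things. Clumps show that material is aggregating, falling turbidity suggests that cells are leaving suspension, and plating measures the colony-forming units left behind. Untreated cells at each pH account for ordinary settling and any effect of acidity on survival.

The alternative I'd think hardest about is killing, since dead cells also lower colony counts, and lysis can clear a suspension. But a histidine-rich peptide is most positively charged at pH 5.0, where I'd expect any membrane damage to be strongest, and that is where you see almost nothing. By pH 7.0, most histidines are uncharged, which favours association between peptide assemblies. Your effect follows that trend and comes with visible clumps and sediment, so agglutination explains it much better than killing does.

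Could the sediment just be peptide? Some of it probably is, but peptide precipitating without touching the bacteria would leave the cells suspended and their counts intact. It wouldn't take turbidity to half that of the untreated cells.

The difference between a twofold drop in turbidity and a tenfold drop in counts is also reasonable. Peptide assemblies and small suspended clumps still scatter light, while a clump containing many live cells gives just one colony. The counts therefore reflect both settling and clumping, so I'd report a tenfold reduction in supernatant CFU without converting it into an exact percentage of cells captured. These readouts also leave open whether the cells in the sediment are alive, but you don't need that to establish trapping.

If the pattern holds on all three days, you can conclude that the assembled peptide agglutinates E. coli and pulls it out of suspension in a pH-dependent way, with little activity at pH 5.0 and the strongest trapping at pH 7.0.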